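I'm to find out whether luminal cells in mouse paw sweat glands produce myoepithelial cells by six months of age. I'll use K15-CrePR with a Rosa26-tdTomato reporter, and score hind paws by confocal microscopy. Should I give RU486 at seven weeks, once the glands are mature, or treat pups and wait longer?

Dilution of the label over months doesn't concern me, since a recombined Rosa26 reporter is inherited.

But one marker will define my starting population, at either of two stages. Markers that are exclusive in one setting often take in other cells elsewhere, whose properties then get misassigned. In mouse colon, the standard rule for picking out dendritic cells also admits macrophages.

My intruders would be myoepithelial cells. Marked directly, they could persist for months and pass for luminal offspring.

K15 appears to lose selectivity with age: early induction can mark only luminal cells, whereas even two adult doses can mark both layers. So I'll dose daily on postnatal days 5–9 and collect at day 180, alongside vehicle controls. Labs' results are mixed, so I'll first stain day-22 littermates for luminal K8 and myoepithelial smooth muscle actin, and proceed only if almost no labelled cells are myoepithelial.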